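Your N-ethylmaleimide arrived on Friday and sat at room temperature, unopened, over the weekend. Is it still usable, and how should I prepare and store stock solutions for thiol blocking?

Yes, it should be fine. Dry, sealed NEM tolerates a weekend at room temperature, as its main weakness is hydrolysis once wet. Store it desiccated at 4 °C, and let the bottle warm before opening to avoid condensation.

1. Make a 1 M stock by dissolving 125 mg in anhydrous ethanol or DMSO to a final 1 mL. Weigh it in a hood with gloves, because it's toxic, corrosive and a sensitizer.
2. Fresh stock is best, but single-use aliquots keep for about a month at -20 °C, tightly capped and dark. Redissolve any crystals before use.
3. Dilute into buffer just before use, typically to 20 to 50 mM for lysis. For a 100 mM wash on live cells, dissolve the powder directly in PBS to avoid adding 10% solvent.
4. Keep the pH at 6.5 to 7.5, since hydrolysis and reaction with amines increase above that. Leave out DTT, mercaptoethanol and TCEP, which all consume it.
5. Allow 5 to 10 minutes for intact cells, or about 30 minutes at room temperature for lysates, with 1% SDS if you need to reach buried thiols.

If you plan to reduce and label the oxidized cysteines afterwards, remove excess NEM by acetone precipitation or desalting first, or it will cap those too.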